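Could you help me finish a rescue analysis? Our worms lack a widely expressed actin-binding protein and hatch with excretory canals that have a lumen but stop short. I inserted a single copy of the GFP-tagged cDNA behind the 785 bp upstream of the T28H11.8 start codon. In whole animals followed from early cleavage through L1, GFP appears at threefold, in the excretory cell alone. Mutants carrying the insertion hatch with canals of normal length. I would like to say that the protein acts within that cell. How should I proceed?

Go ahead with the usual interpretation, because your rescue supports cell-autonomous action.

Such experiments become ambiguous when the promoter is also active elsewhere while the gene is needed. That applies to pgp-12 and glt-3, whose reporters show expression in other embryonic tissues, so that normal canals at hatching could reflect protein made in other cells. You used the cleaner T28H11.8 fragment, and you have followed the rescuing protein itself through the relevant stages. There is no reason to change drivers.

1. Grow wild-type animals, mutants and mutants carrying the insertion together at one temperature. Include the insertion in a wild-type background to show that it leaves canals normal.
2. Confirm by genotyping that the rescued strain is homozygous for the mutation.
3. Collect newly hatched larvae within the same short interval for every strain, since canals continue extending during L1.
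4. Image all strains with the same canal marker and settings, and hide the genotypes from whoever measures them.
5. Divide posterior canal length by body length. Average the two sides so that each animal contributes one value.
6. Repeat on separate days, and report the difference between mutants with and without the insertion, with a confidence interval. Plot wild type alongside them to show how complete the rescue is.
7. Put the embryo images in the same figure, and state the exact promoter fragment and copy number. Describe expression as "detected only in the excretory cell," since that is what imaging can establish.

This promoter starts several hours after the cell is born and may miss lumen initiation. That would have complicated a failed rescue, but yours succeeded. You also do not need a depletion strain to claim sufficiency.

You can write, "Expression in the excretory cell was sufficient to restore canal extension, indicating that the protein acts cell-autonomously."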